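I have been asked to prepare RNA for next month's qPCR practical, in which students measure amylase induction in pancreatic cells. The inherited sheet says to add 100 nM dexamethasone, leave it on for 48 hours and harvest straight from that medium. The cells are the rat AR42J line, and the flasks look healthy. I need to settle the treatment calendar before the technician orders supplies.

I will keep dexamethasone on until harvest, as written. I would plan a withdrawal if I were restoring acinar identity to expanded, duct-like mouse organoids. There, dexamethasone and picropodophyllin belong in days 0–4 only, since longer exposure blunts the later climb in enzyme transcripts.

These flasks hold AR42J cells, however, for which two days of uninterrupted dexamethasone is a standard way to raise amylase. There is no late organoid maturation phase to protect. I will include matched vehicle wells, lyse both groups at 48 hours and normalize amylase to a stable reference gene.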